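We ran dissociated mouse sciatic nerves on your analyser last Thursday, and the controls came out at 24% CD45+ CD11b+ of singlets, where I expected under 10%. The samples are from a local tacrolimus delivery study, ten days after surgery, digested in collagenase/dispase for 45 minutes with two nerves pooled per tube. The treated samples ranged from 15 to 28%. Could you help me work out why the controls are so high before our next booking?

If your controls had surgery, 24% could well be real, as macrophages remain abundant at day ten, especially after nerve injury or implantation. I'd check these in order:

1. Surgery or vehicle may be recruiting cells. Bring naive and contralateral nerves next time, and trim consistent lengths free of implant capsule. Low values there would support this.
2. Dead cells and myelin can distort a singlet-based percentage. Backgate Thursday's files now, then add viability and nuclear dyes, Fc block and fluorescence-minus-one controls.
3. Digestion often releases leukocytes more readily than Schwann cells, inflating their share. Add counting beads and report cells per milligram.
4. Blood contributes myeloid cells, so perfuse with PBS and add Ly6G to separate neutrophils.

If it remains unclear, F4/80 staining on sections avoids digestion bias altogether.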